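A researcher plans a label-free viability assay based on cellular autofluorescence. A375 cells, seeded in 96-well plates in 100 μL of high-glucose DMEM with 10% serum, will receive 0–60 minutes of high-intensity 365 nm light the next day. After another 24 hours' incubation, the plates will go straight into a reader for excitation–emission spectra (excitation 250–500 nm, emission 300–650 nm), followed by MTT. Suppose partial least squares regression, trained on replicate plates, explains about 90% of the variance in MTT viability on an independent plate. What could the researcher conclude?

Let's draw what the reader sees: a thin layer of cells under 100 μL of medium that was irradiated along with them and never replaced. That medium contains riboflavin, serum proteins, tryptophan and usually phenol red. Riboflavin absorbs strongly at 365 nm, breaks down into fluorescent products such as lumichrome, and sensitizes the oxidation of tryptophan. These changes lie within our scan and will persist overnight.

Now we draw two arrows from UV dose, one to cell death and one to altered medium fluorescence. The regression can predict MTT by reading the second alone. For that to mislead us, the medium's change need only rival the cellular signal, and it probably far exceeds it. DMEM has about 1 μM riboflavin, or 100 pmol per well, while ten thousand cells hold very roughly a picomole of flavin. Serum likewise supplies much more protein than the cells do.

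Does the independent plate help? It argues against overfitting, but it repeats the same photochemistry, so a model that merely measures exposure would pass too. Medium photoproducts may even cause some of the killing without their fluorescence reporting whether cells are alive.

We can therefore conclude that whole-well spectra predict MTT under this irradiation protocol, most likely by acting as a UV dosimeter. We haven't shown a viability assay based on cellular autofluorescence. We should irradiate cell-free medium identically and see whether the model assigns it falling “viability.” Then we should read washed cells in clear buffer, retrain, and test against killing by a nonfluorescent agent without light.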